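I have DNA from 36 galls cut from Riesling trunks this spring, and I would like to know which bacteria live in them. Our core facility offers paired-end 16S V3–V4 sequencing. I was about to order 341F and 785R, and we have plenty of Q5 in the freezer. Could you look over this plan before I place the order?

Those primers will mostly read chloroplast. End the reverse primer on a base conserved in bacteria but mismatched to grapevine chloroplast, which can nearly eliminate those reads without blockers. Order it with a phosphorothioate bond between the last two bases, or use non-proofreading Taq. Otherwise, expect Q5 to remove the mismatch and restore chloroplast amplification.

Results vary between labs, with one unexplained exception in galls, so sequence a few extracts with both standard and modified primers. Only after chloroplast almost disappears should you provisionally expect 30–90% bacterial reads, with the rest mostly mitochondrial.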